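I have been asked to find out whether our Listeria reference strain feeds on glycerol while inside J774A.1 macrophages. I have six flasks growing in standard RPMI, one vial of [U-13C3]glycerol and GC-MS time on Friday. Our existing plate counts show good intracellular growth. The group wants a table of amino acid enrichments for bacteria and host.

My first thought was to add tracer to the usual medium, but that contains 11 mM glucose. Could I just lower it? No, even 2.5 mM can leave both partners unlabelled, possibly by blocking glycerol entry into the macrophage. I would have handsome cultures and a false negative. The evidence is narrow and the threshold unknown, so I will give my glucose-fed control tracer too.

These cells suffer without glucose, which means I must protect them through timing. They stay in ordinary medium until infection. Then I wash them into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, keep every later change glucose-free, and harvest at about six hours. I will compare viability and bacterial counts with the control.

Host and bacterial protein go through GC-MS separately, with natural abundance correction. Bacterial enrichment well above the host's would suggest direct use. Two blank fractions would send me back to check delivery. My table needs a footnote saying that withdrawal may exaggerate reliance on glycerol.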